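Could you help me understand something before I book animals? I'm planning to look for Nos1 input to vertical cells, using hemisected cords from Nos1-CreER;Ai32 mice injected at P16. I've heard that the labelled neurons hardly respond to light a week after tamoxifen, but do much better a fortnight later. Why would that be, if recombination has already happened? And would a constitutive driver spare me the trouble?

The response you record depends on how much current the membrane's opsin supplies, and recombination only switches on production. Early on, a cell can be visibly labelled while modest light leaves it below threshold. The much larger currents at three weeks probably reflect continued opsin accumulation, although the mice are also older, which may matter.

Constitutive expression doesn't guarantee firing. Nts-Cre and Bhlhe22-Cre cells often fail at 2 Hz in unsliced cord, while calretinin and parvalbumin cells follow 10 Hz in differently illuminated slices. That difference is unexplained.

Here is my plan for you. Record around P37. Begin with labelled cells in your hemisected preparation, at your mapping intensity, counting spikes to ten 5 ms pulses apiece at 0.1, 2 and 10 Hz. Follow with a 500 ms step at −70 mV. If there is barely any current and no firing, go later or brighter.

When firing is dependable, move to vertical cells at 0.1 Hz, and verify short, fixed-latency inputs in tetrodotoxin with 4-aminopyridine.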